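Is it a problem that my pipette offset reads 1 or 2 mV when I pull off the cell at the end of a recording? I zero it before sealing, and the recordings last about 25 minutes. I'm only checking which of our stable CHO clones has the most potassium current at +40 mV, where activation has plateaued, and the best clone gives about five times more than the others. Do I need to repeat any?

No, you don't need to repeat any. A drift of 1 or 2 mV over 25 minutes is normal. With activation at its plateau, it only changes the driving force by 1 or 2% in ordinary potassium gradients, which is negligible against a fivefold difference.

As you pick your clone:

- Compare current density in pA/pF across several cells, so that larger cells don't get an advantage.
- Expect series resistance error to affect the largest currents most, so your winner's lead is, if anything, underestimated.
- Rechloride the wires and check the bath reference if drift starts exceeding about 5 mV.

Go ahead and expand the best clone, and freeze early-passage vials of it and the runner-up, since expression can fade with passaging.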